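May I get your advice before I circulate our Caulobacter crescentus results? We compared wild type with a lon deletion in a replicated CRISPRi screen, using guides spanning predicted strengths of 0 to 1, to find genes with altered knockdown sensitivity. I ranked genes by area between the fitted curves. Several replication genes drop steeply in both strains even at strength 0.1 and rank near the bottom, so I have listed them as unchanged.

That steep drop at 0.1 suggests both curves spend most of their length on the fitness floor. Their area would be small even if the mutant were more sensitive, because only your weakest guides could show it.

Refit without forcing curves through the origin, then calculate f_mutant(0) − f_wildtype(0) for all genes, with 95% bootstrap intervals including replicate variation. Add genes whose intervals exclude zero to your area hits, correcting across both sets of tests. If even the weakest guides saturate in both strains, call the gene unresolved.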